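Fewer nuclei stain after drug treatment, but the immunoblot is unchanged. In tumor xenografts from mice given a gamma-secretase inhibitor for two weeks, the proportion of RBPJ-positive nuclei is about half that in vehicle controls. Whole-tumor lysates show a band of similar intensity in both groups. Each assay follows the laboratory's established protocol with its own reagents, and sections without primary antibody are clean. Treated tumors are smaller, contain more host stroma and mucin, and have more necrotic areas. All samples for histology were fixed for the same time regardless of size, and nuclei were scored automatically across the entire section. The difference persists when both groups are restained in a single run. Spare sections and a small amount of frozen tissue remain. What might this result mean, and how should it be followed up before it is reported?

The likeliest explanation is tissue composition, because whole-section scoring counts stromal and necrotic nuclei. Gamma-secretase inhibition blocks Notch cleavage and need not lower RBPJ, so this should not yet be reported as protein loss.

- Rescore blind within viable tumor, ideally using a human-specific nuclear marker. If the gap closes, composition explains it.
- Check which antibody each assay uses. Staining with clone T6709 can track Notch activation rather than total RBPJ, so fewer positive nuclei with an unchanged blot could simply mean the drug worked. This may not hold in tumors, and cross-reactivity is also possible. Stain spare sections with a knockout-validated total-RBPJ antibody (rabbit D10A4 is a candidate), plus cleaved NOTCH1 and HES1 to confirm inhibition. If those two fall while total RBPJ holds, that favors reduced activation.
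- Host RBPJ could also hide a real decrease on the blot. Save the frozen tissue for nuclear extracts of dissected viable tumor, probed with both antibodies.

Unless independent antibodies agree, describe the finding as reduced nuclear immunoreactivity and name the clone.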